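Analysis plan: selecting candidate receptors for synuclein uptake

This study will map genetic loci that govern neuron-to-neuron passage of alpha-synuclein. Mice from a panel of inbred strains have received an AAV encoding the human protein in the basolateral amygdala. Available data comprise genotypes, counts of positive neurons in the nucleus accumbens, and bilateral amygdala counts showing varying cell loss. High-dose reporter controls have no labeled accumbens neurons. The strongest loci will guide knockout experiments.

Mapping will await validation of the trait. Accumbens counts may largely reflect transduction by vector from dying terminals, so loci could mark vulnerability instead of uptake. Reporter-only animals lack degeneration and will not count as evidence for protein passage, regardless of dose.

We will co-inject reporter with the toxic synuclein dose and compare against particle-matched reporter alone. Downstream reporter confined to degenerating pathways will disqualify the trait. Because vector release remains unproven, we will also assay target cells for transgene RNA and vector genomes. Receptor selection will require synuclein without reporter or either nucleic acid.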